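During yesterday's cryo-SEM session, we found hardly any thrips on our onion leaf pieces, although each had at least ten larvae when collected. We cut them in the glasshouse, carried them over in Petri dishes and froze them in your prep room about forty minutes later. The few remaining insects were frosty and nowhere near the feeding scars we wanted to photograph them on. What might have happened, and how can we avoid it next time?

Most likely the larvae walked off during those forty minutes. Thrips leave their feeding sites when disturbed or when cut leaves begin to wilt, and they easily escape from Petri dishes. The frost is probably a separate problem, caused by cold samples meeting room air.

- To prevent wandering, bring whole potted plants over the day before. Confine 20 to 30 larvae on a small leaf area overnight, using a clip cage with thrips-proof mesh. Have the holder and nitrogen slush ready, then gently cut a 5 to 10 mm piece, mount it and freeze within a minute.
- Larvae may also have been knocked off during freezing, since their shallow feeding gives little anchorage. Fix the leaf to the holder first with a thin layer of cryo glue, use fresh slush because it boils less than ordinary liquid nitrogen, and avoid jolting the transfer rod.
- To limit frost, keep the leaves and holder dry and transfer under vacuum. Sublime at about minus 90 °C for three to five minutes, check at low voltage, and repeat if necessary before coating.

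To find where the losses occur, photograph a few pieces at cutting, just before freezing and once in the chamber. Larvae missing before freezing have walked, so check the dish lid and inside the hollow leaf. Larvae in the bottom of the slush pot have been dislodged.

If the plants can't be moved, bring long leaf lengths in sealed tubes with damp cotton around the cut ends, and let the larvae resettle here. If they scatter during mounting, chill the leaf at 4 °C for about ten minutes beforehand, watching for condensation. Chilling helps keep them on the scars, although they may withdraw their stylets.

Prepare about twice as many pieces as you need, and choose motionless larvae at the edges of fresh silvering, because older scars have often been abandoned.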